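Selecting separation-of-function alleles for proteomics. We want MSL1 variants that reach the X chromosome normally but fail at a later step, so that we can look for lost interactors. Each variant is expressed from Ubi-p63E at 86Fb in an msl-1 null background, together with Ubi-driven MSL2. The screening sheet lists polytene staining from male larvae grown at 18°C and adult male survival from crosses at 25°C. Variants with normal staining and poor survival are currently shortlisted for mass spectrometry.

Before committing a variant, establish that normal binding and poor survival occur at the same rearing temperature. A constitutive promoter does not guarantee a constant dose. MSL1 and MSL2 co-expressed from Ubi-p63E at 86Fb can accumulate to higher levels at 18°C, opposite to the familiar GAL4/UAS response. A weak binder could therefore look normal in the spreads yet fail to bind in the survival crosses.

1. Rear each candidate and the full-length control at both 18°C and 25°C, with equal copy numbers. Score staining and survival at each. This is the decisive step, because the present sheet may compare two different doses.
2. Blot male larvae from those cultures, matching the stage and tissue to the assay. Other material may not reflect the relevant dose.
3. Probe for MSL1, MSL2 and a loading control, and include wild-type males. Two Ubi-driven copies can already supply roughly two to three times the normal MSL1, and cooling may add more. The partner is no dependable buffer, because extra MSL1 raises MSL2.
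4. Quantify against a twofold dilution series to avoid saturation. Calculate R = (signal/loading control at 18°C) / (signal/loading control at 25°C).
5. Repeat with independent rearings and calculate a confidence interval for log R. An interval above zero supports an increase. You need your own estimate because the evidence covers one genotype, in females, at one site, and gives no established effect size.
6. If the cause affects your plans, measure transgene RNA, test an unrelated reporter with the same promoter and site, and blot without the MSL2 transgene. Protein levels alone cannot separate transcription, translation and stability.
7. Advance variants that bind normally but rescue poorly at one temperature, and grow the proteomics material there. Reclassify those that lose binding at 25°C as conditional binding mutants. If their R is near one, dosage is unlikely to explain that loss.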